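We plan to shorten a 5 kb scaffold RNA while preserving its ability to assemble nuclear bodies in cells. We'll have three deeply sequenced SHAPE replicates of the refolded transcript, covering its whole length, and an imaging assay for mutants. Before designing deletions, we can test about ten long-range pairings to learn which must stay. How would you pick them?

Most people would worry about noisy reactivities, but your depth and replication should cover that.

My concern is letting one property decide what gets examined, since real cases without it are then lost together. Tumour researchers who discard nuclei rich in mitochondrial RNA as damaged can lose whole populations of real cancer cells.

For you, the misleading mark would be high reactivity. SHAPE captures the dominant refolded conformation and can hide functional pairings, probably ones that are temporary or held by proteins. You might delete an essential partner as spare sequence. Experience is limited, but don't count on suboptimal structures or slightly altered parameters to reveal it.

Fold the entire RNA both with and without SHAPE, at unrestricted pairing distance. Pick roughly four shared helices and three peculiar to each fold, by probability within each set. A reactive strand or local alternative shouldn't lower a candidate from the unrestrained fold. Image both single mutants and the compensatory double for each, and preserve both strands wherever the double clearly restores assembly, even partly.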